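One day separates failure from success when certain mutant mice receive LIF, a protein that triggers embryo attachment. Their gland-poor uteri respond weakly to progesterone and prepare slowly, so a dose on the standard fourth day achieves nothing, while one on the fifth works.

Drug-treated Toxoplasma with impaired mitochondrial DNA repair can need about twelve days, rather than seven or fewer, to clear countable patches of host cells. Earlier counts miss living parasites. In both settings, ordinary timing turns lateness into apparent inability.

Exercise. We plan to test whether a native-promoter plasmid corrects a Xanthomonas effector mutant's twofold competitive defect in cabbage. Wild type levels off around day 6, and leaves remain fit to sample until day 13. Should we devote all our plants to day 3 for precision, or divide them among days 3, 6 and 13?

Solution. Concentrating on one early date assumes a prompt response, and no amount of replication reveals an effect that has yet to develop. If the complemented strain lags like the uterus or the parasite, day 3 will give a precise but misleading negative. Since we have no dose to reschedule, the parasite offers the closer remedy.

Divide the plants. For some Pseudomonas effector mutants in bean, plasmid rescue can be undetectable at day 4, when the defect already shows, yet look complete by day 14. Whether cabbage behaves similarly needs checking, so designate day 13, deep in the plateau, as primary. At every harvest, test mutant and complemented strain against wild type, and credit rescue only where the mutant remains behind.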